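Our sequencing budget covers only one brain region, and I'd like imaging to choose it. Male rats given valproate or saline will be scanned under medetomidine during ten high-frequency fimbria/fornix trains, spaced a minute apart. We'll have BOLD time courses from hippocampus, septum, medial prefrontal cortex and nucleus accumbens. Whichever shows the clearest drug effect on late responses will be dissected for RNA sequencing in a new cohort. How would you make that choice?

Your ranking needs to distinguish a change in amplitude from a difference in the kinds of session each group contains. In male rats under medetomidine, this stimulation produces either a transient or a drawn-out first hippocampal response. Drawn-out sessions also have larger late hippocampal responses, which baseline correction does not remove. A few extra in one group could send your budget after a chance imbalance.

First, mask the treatment labels. Normalize each session's trace from the stimulated dorsal hippocampus to its starting baseline, overlay them, and label each by whether the signal comes back down before train two. Use that label for all four regions. The septum and prefrontal cortex share the drawn-out response, but the averaged accumbens signal on the stimulated side does not reveal it.

Second, calculate each region's late response as 100 × (signal / baseline − 1). Use the 12 seconds ahead of each train as its baseline, and average the fifth through tenth trains per session.

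Third, unmask and report how many sessions of each kind fall in each group. If all are alike, pool and rank.

Fourth, if both kinds occur, compare them among saline rats, one region at a time. Don't assume the hippocampal direction applies elsewhere. In voxel maps from this preparation, drawn-out sessions have weaker prefrontal activation and stronger activation in part of the accumbens.

Fifth, pool in regions where the kinds closely agree. Where they disagree, or there are too few to judge, estimate the drug effect within one kind and set the pooled estimate next to it. The restricted estimate isn't guaranteed to be better: it can use only about half your data and can be skewed if valproate affects which response occurs. Use a pilot at your settings to choose group sizes.

Sequence the region whose effect is clearest and holds up across these comparisons. If the only candidate rests on a pooled difference between unevenly mixed groups, add imaging sessions before committing the money.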